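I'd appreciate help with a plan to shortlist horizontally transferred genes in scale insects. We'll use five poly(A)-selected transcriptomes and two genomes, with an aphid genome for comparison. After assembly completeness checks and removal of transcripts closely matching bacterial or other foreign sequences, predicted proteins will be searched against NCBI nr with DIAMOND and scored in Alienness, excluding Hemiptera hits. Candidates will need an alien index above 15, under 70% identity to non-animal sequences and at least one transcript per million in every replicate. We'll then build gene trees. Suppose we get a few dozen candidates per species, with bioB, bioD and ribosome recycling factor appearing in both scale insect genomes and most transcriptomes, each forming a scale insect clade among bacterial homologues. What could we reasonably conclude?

The main alternative to transfer is bacterial sequence recovered with the insects. Scale insects carry inherited symbionts, which can encode these functions and form clades that mirror their hosts, so monophyly alone is insufficient.

However, symbiont genes would have to survive poly(A) selection consistently, escape the bacterial filter, fall below 70% identity to every sequenced bacterium, and enter both genome assemblies. An AT-rich, divergent symbiont could occasionally manage this, but scale insect lineages often carry unrelated symbionts, and substantial leakage should also bring many ribosomal proteins and chaperones. A short list with the same three genes recurring fits nuclear copies better. Incidental contamination explains the shared clades even less well.

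It is reasonable to treat bioB, bioD and ribosome recycling factor as strong candidates for expressed, horizontally acquired genes, each probably gained in an ancestor of the species carrying it. Integration can be confirmed in the existing genomes by checking for flanking insect genes, reads spanning the junctions, host-like coverage and any spliced introns. The other candidates remain a shortlist, and absence from a transcriptome does not demonstrate loss. Roles in biotin supply or symbiont support are plausible but untested.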